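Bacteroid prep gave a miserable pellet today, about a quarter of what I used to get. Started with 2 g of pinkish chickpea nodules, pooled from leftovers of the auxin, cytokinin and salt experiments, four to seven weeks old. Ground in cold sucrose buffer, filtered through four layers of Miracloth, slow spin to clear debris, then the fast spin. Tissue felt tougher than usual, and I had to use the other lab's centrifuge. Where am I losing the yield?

My best bet is that you are losing it in the starting material and the grinding. Older and salt-stressed chickpea nodules have less active infected tissue per gram, and hormone treatments can reduce it too. The cytokinin leftovers may also include pseudonodules, which in chickpea can be pink inside yet contain no rhizobia, adding weight but no bacteroids. Tough tissue also breaks poorly, so bacteroids stay in unbroken cells and get discarded with the Miracloth. Slice a few leftovers, if you have any. Small pink centres with thick cortex or green or brown bases would point to the nodules, while pink fragments on the cloth mean incomplete grinding. To spot pseudonodules, stain thin central sections with 0.05% toluidine blue. They lack the large cells with dark purple contents that mark infection.

The borrowed centrifuge is the next suspect and the quickest to check. The same rpm gives a different force in a different rotor, and rpm and rcf are easily confused. Too hard a first spin sends bacteroids down with the debris, and too gentle a second leaves them in suspension. Check what you set against the rotor radius.

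Next time, use untreated nodules four to five weeks old with clearly red interiors, trimmed of root and green tissue. Grind 2 g to a smooth paste in a chilled mortar with a few millilitres of your buffer and about 0.5 g of insoluble PVPP to bind phenolics, then dilute to 10 to 15 ml. Filter through two prewetted layers of Miracloth, since four hold back a lot at this scale. Regrind the residue in another 5 ml, filter and squeeze gently. Clear at about 300 to 500 g for 5 minutes, then pellet at 6,000 to 8,000 g for 10 minutes, all at 4°C.

Keep every fraction until you have looked at it under phase contrast. Intact infected cells in the residue call for more grinding, plentiful bacteroids in the first pellet call for resuspending it and clearing more gently, and many in the final supernatant call for a harder spin. If you still have today's fractions, you may recover some yield that way. If all are sparse, the nodules were poor, and you should grow a batch just for preps.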